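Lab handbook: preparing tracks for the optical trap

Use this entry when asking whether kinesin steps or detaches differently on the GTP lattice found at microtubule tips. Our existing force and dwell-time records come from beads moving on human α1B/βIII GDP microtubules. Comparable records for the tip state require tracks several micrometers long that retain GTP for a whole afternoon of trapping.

1. Combine 2 µM αE254Q with 8 µM αE254N and 1 mM GTP. Do not use Q alone just because it is the mildest substitution. It polymerizes too fast and makes curved tracks with about half the expected expansion, often with 12 protofilaments, so the motor would encounter the wrong geometry.
2. Titrate 5–30% Q from seeds at constant total tubulin, beside both pure mutants and matched wild type. Preparations and buffers can shift the optimum.
3. Select the fraction giving wild-type plus-end speed from a saturating exponential fit, because the response is nonlinear. Inspect with 40 nM fluorescent EB3. Patches suggest too little Q, and curves suggest too much.
4. Compare on-rate, nucleation, persistence length and protofilament number with wild type. The speed you tuned cannot serve as its own validation.
5. Analyze pelleted tracks by mass spectrometry against known mixtures, since incorporation need not equal input.
6. Omit EB3 during trapping, because it changes lattice spacing and twist.
7. Record the tracks as cap mimics, because their equivalence to native tips is unproven for motors.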